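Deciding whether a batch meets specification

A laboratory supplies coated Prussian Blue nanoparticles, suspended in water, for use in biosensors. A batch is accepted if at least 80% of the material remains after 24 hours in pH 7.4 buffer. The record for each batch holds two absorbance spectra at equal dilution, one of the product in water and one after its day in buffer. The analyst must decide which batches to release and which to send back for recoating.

The usual calculation divides the final peak height by the peak height in water, and it can reject good batches. At pH 7.4 the band undergoes a reversible blue shift and weakens by roughly 20% within seconds, before appreciable decomposition has occurred. This alone can use up the entire allowance. A batch that is truly 85% intact would score about 68% and be recoated needlessly.

A sound decision requires a reference measured in the test buffer, so the test must be rerun. The analyst zeroes the instrument on buffer at the test temperature, mixes in the stock, and measures within one minute at the buffer peak, near 685–690 nm. If the next few readings fall rapidly, they are extrapolated to the time of mixing. After 24 hours at steady pH, the same sample is measured at the same wavelength. With blanks subtracted, retention is 100 × A(buffer, 24 h) / A(buffer, time zero), and this value is compared with the 80% limit.

Old records cannot be reliably repaired with a standard factor, because the size of the initial drop is not established for every formulation and must be measured. The test also cannot detect deterioration that preceded dilution.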